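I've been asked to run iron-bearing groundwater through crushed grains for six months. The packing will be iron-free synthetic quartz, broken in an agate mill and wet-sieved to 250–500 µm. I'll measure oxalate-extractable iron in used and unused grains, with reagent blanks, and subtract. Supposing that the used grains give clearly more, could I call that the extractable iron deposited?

My zero is a freshly broken solid, and a control that makes its own signal can hide an effect. Solvents used to deliver drugs to infected mice do this by easing the infection themselves.

Crushed basalt has that problem. Even well rinsed, it can yield more to acetate and oxalate when fresh than after 20 months of weathering, probably because damaged surfaces dissolve easily and then wear away. Subtraction can go negative, so it calls for operational pools and equally leached controls.

But that requires the broken solid to contain the element measured. Neither this quartz nor an agate mill offers a store of iron to expose and then lose. I'll extract both sets identically, subtract as planned and report the gain as oxalate-extractable iron deposited from the water.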